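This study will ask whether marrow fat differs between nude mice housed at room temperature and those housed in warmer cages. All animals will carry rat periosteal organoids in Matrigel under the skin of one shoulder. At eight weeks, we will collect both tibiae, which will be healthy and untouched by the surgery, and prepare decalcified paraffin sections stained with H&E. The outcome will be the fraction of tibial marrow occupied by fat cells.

**Identification.** Adipocytes will be identified by their usual appearance on H&E. Additional staining is needed when fat is scored within this type of Matrigel graft, where vacuoles can look like adipocytes and yet stain negative for perilipin and Oil Red O. Our outcome is measured in uninjured tibial marrow that never receives gel, far from the shoulder implant. Neither residual carrier nor fat necrosis is therefore a concern at the sampled site.

**Measurement.** A reader blinded to housing will outline the marrow in a fixed region of each tibia on three spaced sections. Rounded, clear cells with thin, intact borders will be counted as adipocytes. Vascular channels and sectioning tears will be excluded. Fat fraction will equal total adipocyte area divided by total marrow area.

**Comparison.** Values will be averaged within each mouse, and the difference between temperatures will be estimated with a confidence interval that accounts for shared cages. We will report the result as marrow adiposity directly from the H&E sections.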